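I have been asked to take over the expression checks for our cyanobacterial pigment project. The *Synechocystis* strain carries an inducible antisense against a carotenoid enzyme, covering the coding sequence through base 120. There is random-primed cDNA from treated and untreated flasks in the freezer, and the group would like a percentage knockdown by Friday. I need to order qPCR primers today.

I'll put one primer inside the covered stretch, around +25, and its partner wholly beyond it, around +200. That product needs message that is unbroken across most of the binding site. Two primers inside would also count the antisense and its plasmid. Two beyond would be tempting, but the tail can outlast a cut at the duplex, making a working construct look useless. Reports of this are sparse and mixed, so I'll compare a separate downstream pair in our strain. If only the boundary-crossing signal drops, the loss is local.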